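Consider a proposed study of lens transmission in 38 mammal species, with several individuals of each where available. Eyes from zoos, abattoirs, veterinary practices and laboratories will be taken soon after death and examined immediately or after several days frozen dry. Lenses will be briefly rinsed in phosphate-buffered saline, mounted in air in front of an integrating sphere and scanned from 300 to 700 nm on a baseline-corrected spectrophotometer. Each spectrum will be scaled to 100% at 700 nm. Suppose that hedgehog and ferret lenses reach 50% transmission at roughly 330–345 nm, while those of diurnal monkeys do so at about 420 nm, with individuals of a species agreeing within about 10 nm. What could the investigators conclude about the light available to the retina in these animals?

Some lenses will be fresh and others frozen, which deserves a thought because freezing can increase scattering, especially at short wavelengths. However, the integrating sphere collects much of the forward-scattered light, and scaling at 700 nm removes uniform losses. Storage would have to shift the cutoff by roughly 75–90 nm, consistently by species, to produce this contrast. A few days of freezing is very unlikely to do that, and individuals agree within about 10 nm.

The investigators can therefore conclude that the difference is real. Hedgehog and ferret lenses transmit much of the UVA band, and since mammalian corneas and ocular fluids generally pass these wavelengths, substantial UVA can reach their retinas. The monkeys' lenses block nearly all ultraviolet and some violet light, as expected of lenses containing yellow pigments. The spectra describe transmission relative to 700 nm and do not measure what the animals perceive, but they show that hedgehog and ferret retinas have access to a waveband largely withheld from those of diurnal monkeys.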